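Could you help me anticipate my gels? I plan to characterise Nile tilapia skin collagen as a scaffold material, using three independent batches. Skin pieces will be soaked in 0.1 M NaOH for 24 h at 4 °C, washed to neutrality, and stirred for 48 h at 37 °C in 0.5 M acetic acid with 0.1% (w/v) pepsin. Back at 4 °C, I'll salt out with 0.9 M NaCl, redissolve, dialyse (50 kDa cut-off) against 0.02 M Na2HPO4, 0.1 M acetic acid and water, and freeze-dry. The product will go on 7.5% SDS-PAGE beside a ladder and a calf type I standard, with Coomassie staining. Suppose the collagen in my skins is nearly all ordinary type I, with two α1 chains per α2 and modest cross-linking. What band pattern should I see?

Pepsin extraction works because folded collagen resists the enzyme. Pepsin trims the non-helical telopeptides, where the main cross-links sit, and releases the triple helix intact. Once that helix unfolds, however, its chains are readily digested.

That makes your extraction temperature decisive. Tilapia collagen dissolved in dilute acid denatures at roughly 30 to 35 °C, several degrees below calf collagen. Packing into fibrils gives some protection, but acetic acid swells and disperses them. At 37 °C, you would be holding the collagen above its melting range for two days with an active protease. Cooling afterwards cannot rejoin the cut chains.

I would therefore expect weak or absent α, β and γ bands in your tilapia lanes, with a smear or fragment bands below about 100 kDa and material at the dye front. Yield should also be poor, because small, unfolded peptides salt out badly at 0.9 M NaCl and can escape through a 50 kDa membrane. A little intact collagen might survive and be enriched by those steps, so faint α bands are possible. All three batches would suffer the same damage, while the calf standard would look normal.

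To recover collagen suitable for a scaffold, run the pepsin step at 4 °C, extending it to 72 h if yield is low, and keep the later steps cold. You should then see α1 at roughly 130 kDa and α2 at roughly 120 kDa, at about 2:1 intensity, with β dimers around 250 kDa and a faint γ band near the top. The fish chains may migrate slightly differently from the calf ones.

Because SDS-PAGE denatures the sample, it reports only chain integrity, so use circular dichroism to confirm that the cold-extracted product is still triple helical.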